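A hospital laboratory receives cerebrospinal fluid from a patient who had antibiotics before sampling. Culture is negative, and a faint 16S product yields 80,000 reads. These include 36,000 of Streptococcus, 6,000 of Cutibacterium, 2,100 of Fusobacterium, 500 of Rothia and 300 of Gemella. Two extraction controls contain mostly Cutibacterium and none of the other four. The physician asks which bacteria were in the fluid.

A hasty report would name all four genera missing from the controls, although two are indistinguishable from background. The reason lies in how molecules reach a tube.

If a reagent contaminant averages m copies per PCR, the chance that a reaction receives none is exp(−m). At m = 0.5, that is about 0.6, so two independent controls both miss it more than a third of the time. With many such species, some will enter only the patient's reaction. Many are oral or skin bacteria, so they look believable.

A plentiful contaminant, however, enters every reaction. Because it starts with more copies, it should generally yield more reads than a chance arrival in the same tube. Its share varies with the amount of competing DNA, so the comparison must be made within the sample. This gives the procedure.

1. Confirm that control aliquots separated before PCR share a dominant contaminant. Separating them afterward conceals the randomness.
2. Remove clusters with fewer than about 50 reads.
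3. List the five largest contaminants in each control. The highest count any of them reaches in the patient's sample is C.
4. Accept taxa exceeding C, even if the controls hold traces of them.
5. Call taxa between 0.2 × C and C likely if no control contains them. Chance arrivals sometimes reach this band.
6. Omit everything lower.

If Cutibacterium passes the first check and sets C, the boundaries are 6,000 and 1,200 reads. Streptococcus is accepted, Fusobacterium is likely, and Rothia and Gemella are omitted. Without a consistent dominant contaminant, this weak sample would need replicate PCRs, keeping only reproducible taxa that controls cannot account for.

The factor 0.2 is empirical and rests on limited evidence. Check it by scaling taxa in five control replicates to each replicate's top contaminant and finding where sporadic taxa become numerous. The procedure cannot recognise a true Cutibacterium infection or exclude contamination at collection or between samples.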